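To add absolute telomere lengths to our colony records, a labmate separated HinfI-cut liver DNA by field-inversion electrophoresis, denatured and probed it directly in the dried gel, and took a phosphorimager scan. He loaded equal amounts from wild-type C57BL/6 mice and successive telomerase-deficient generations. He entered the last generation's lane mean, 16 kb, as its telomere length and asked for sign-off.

Replace that entry with an estimate of the repeat tract alone. Probing in the gel still sizes whole HinfI fragments, which in these mice include roughly 10 kb of subtelomere, so the entry may be more than double the true length.

The existing scan can supply the correction. Regress each lane's mean length M on its total background-subtracted signal I, using M = S + kI. Signal tracks repeat content, so if the fit is linear, S estimates the nontelomeric portion. Record M − S with its uncertainty, keeping 16 kb as the raw fragment length.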